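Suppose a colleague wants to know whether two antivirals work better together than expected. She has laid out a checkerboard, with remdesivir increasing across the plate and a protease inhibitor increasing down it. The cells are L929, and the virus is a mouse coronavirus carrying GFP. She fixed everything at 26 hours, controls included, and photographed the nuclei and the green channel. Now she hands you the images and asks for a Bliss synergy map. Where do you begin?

Most of you would count green cells and feed the percentages into the synergy software. But this virus fuses cells and then kills them, and a dying syncytium can lose its GFP while staying put. Imagine that vehicle wells are 80 percent infected, half of it dark. A dose leaving 40 percent infected, all bright, appears useless despite halving infection. Every Bliss prediction inherits such errors.

So look for syncytia in the nuclear channel by itself. Merge crowded nuclei into clusters, with cutoffs that capture hand-marked syncytia and almost nothing in equally crowded uninfected wells. Report these alongside GFP area and cell number. Then take the fraction of nuclei that are green or clustered, counting each once.

Fractional inhibition is (vehicle − treated) / (vehicle − uninfected). For single-drug inhibitions A and B, Bliss predicts A + B − AB, and you map observed minus predicted.

My numbers were only an illustration, and the real bias has no established size. Overlay the masks and see how many syncytia are dark across her checkerboard.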